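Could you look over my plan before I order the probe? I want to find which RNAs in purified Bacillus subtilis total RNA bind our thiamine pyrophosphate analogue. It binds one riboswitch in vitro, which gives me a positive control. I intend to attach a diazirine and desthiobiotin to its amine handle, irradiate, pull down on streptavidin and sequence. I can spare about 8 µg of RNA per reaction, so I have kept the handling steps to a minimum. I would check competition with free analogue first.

Order a diazirine probe with a compact alkyne instead, plus a matched control lacking the analogue. Preinstalled desthiobiotin or its linker appears to bind RNA weakly. Crosslinking preserves those contacts, which can conceal your riboswitch in sequencing even though competition works. Tagging afterwards costs about half your material, but selectivity matters more.

Reserve input, incubate each probe with refolded RNA for 30 minutes, irradiate at 365 nm for 15 minutes and precipitate. Click for one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate. Reprecipitate, denature, capture and wash stringently.

The evidence rests on one ligand–riboswitch pair, so titrate 10–100 µM by RT-qPCR first. Pick the dose giving the best ratio of riboswitch recovery to that of two unrelated transcripts. Free analogue should lower only the riboswitch, and the control should capture almost nothing.

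Sequence triplicates against that control, depleting rRNA for better messenger coverage. Expect modest enrichment. Start with log₂ fold change above 0.5 and adjusted p below 0.05, then confirm hits by competition.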